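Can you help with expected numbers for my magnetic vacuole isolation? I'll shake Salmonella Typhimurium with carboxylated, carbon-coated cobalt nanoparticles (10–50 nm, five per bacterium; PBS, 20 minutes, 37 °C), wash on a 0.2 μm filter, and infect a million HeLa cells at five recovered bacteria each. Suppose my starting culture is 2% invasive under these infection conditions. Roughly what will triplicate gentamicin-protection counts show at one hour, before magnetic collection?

Expect roughly 100,000 gentamicin-protected colony-forming units per well of a million cells, about the same as with untagged bacteria.

Five bacteria per cell gives an inoculum of five million, and 2% of that is 100,000. Because you set the dose from recovered bacteria, losses on the filter are already accounted for. One hour is too early for much intracellular replication, so the count mainly reflects entry. It averages one bacterium per ten cells, although somewhat fewer than 10% of cells will be infected, since several bacteria often enter through the same ruffle.

For the particles to reduce invasion by getting in the way, they would need to cover a substantial part of the bacterial surface. A 50 nm particle has a footprint of about 0.002 square micrometres, so five cover about 0.01, against a surface of roughly 5 square micrometres. That is around 0.2% at your largest particle size. An invasive bacterium also carries multiple secretion needles, so even a particle or small clump sitting beside one leaves the others free. The added bulk is trivial for a membrane ruffle that engulfs whole bacteria.

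If you lyse each well in 1 mL and plate 100 µL of a hundredfold dilution, you should see about 100 colonies per plate. As a rough guide, triplicates falling between 70 and 130 colonies would be ordinary scatter for this assay.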